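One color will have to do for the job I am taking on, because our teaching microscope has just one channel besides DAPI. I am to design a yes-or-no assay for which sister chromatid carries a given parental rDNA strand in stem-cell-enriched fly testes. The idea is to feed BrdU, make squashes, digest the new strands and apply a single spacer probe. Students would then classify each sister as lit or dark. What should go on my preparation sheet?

Fixation in 13% acetic acid/4% formaldehyde for 4–5 minutes goes at the top. That gives sister-specific signal good enough to score. With the standard 45% acetic acid/2.2% formaldehyde, fly testis squashes light up even when they contain no BrdU. My basis is practical know-how rather than comparative data, and it is reason enough to leave that bottle on the shelf.

Using one probe on a simpler microscope changes none of the chemistry. The students will read "lit" as "the BrdU strand was removed here," and a spot cannot tell them that by itself. Perhaps the acid makes breaks where the enzyme can start, or perhaps it opens the duplex directly.

The rest of the sheet is routine. It needs 16–18 hours of feeding, citrate swelling before fixation, and then squashing, RNase A, postfixation, Hoechst with UV, and exonuclease III. Only the probe gets heat-denatured.

I will give each pair of students two slides fixed in the 13% mixture and processed together, one from BrdU-fed males and one from males on plain food.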